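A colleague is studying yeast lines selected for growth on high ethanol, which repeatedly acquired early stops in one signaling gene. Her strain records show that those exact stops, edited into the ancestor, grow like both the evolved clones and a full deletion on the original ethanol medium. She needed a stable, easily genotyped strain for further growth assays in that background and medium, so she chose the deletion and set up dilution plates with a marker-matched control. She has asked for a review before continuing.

The point to check is whether the deletion can fairly represent the evolved alleles. It cannot be assumed to when the only evidence is that the mutations look disruptive. A gene with an early stop may retain some activity, and removing it altogether can produce sensitivity where the stop produced tolerance. Agreement on a reporter or a related stress would leave that possibility open.

Her records already settle it. The exact alleles were placed in the ancestor, and they match the evolved clones and the deletion under the selecting condition itself. The first match shows that they are sufficient, and the second shows that the deletion is equivalent for this phenotype. Her new assays use the same background and medium, so that evidence applies.

She should continue with the deletion, and no further strains are needed. Her control accounts for the marker. As usual, she should start from equal cell densities, spot tenfold dilutions side by side, and include a plate without ethanol. The design is sound as it stands.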